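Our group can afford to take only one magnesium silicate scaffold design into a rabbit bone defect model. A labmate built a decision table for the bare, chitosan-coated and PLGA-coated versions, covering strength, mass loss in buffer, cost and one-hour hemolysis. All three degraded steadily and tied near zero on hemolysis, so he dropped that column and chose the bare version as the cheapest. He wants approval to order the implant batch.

The order should wait, because the discarded column could change the winner. A degrading ceramic goes on modifying its surroundings, and an early tie can conceal a next-day spread from almost no lysis to a substantial fraction of the cells. His mass loss figures cannot fill the gap, since the fastest-degrading design may be the gentlest.

To rebuild the column, he should incubate equal loadings with washed erythrocytes at 37 °C, in independent triplicates for 1 hour and 24 hours. Both sets need their own saline negatives, water-lysed positives and cell-free scaffold blanks. After two clearing spins, he should read absorbance at 541 nm minus 700 nm, subtract the blank, and calculate 100 × (sample − negative)/(positive − negative) within each set.

Both percentages belong in the table, with the 24-hour value used for scoring. If the designs remain similarly low, cost can decide. If the bare version lyses far more, it needs follow-up before any surgery. Support for this effect is still limited, and static tubes probably exaggerate injury, but checking takes one extra day.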